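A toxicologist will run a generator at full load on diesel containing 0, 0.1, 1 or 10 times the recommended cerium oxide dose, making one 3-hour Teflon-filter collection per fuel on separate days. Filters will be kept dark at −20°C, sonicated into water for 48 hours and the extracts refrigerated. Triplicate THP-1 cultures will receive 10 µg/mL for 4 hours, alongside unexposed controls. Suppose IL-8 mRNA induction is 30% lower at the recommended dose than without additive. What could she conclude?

I'll trace the material from the engine onward. Each fuel gets one run on its own day, so intake air, engine condition, sampling temperature and residual cerium all travel with the dose. These alter how much organic material condenses on the soot. Dark storage at −20°C should preserve it fairly well, so filter age worries me little.

Next, water recovers only part of the hydrophobic deposit, and 48 hours of sonication can oxidize what comes off. Each extract may therefore contain a different fraction, which can keep aggregating in the refrigerator. The triplicate cultures all sample that same extract, so they reveal none of this variation.

Could it amount to 30%? That is only about half a PCR cycle, and I would find such a difference unsurprising between two collections from identical fuel. A trend across doses would help, although drift over the days could produce one too.

She could conclude that this particular extract induced less IL-8 mRNA per nominal microgram, but not that cerium caused the reduction. She needs several independent collections per fuel in interleaved order, with carryover flushed out, matched storage and measured recovery. Any claim about the exhaust overall also needs the particle mass emitted per unit of work.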